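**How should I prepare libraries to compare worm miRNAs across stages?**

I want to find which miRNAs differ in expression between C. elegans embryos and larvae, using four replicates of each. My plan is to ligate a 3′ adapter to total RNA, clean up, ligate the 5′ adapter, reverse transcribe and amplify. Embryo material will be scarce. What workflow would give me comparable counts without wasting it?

Pay most attention to the cleanup after 3′ ligation. Gels cost time and material, while standard SPRI beads don't resolve fragments under 100 nt. Beads with adjusted isopropanol can replace the gel, since longer strands bind at lower concentrations. Expect minimal tRNA and miRNA profiles similar to gel preparations. Synthetic RNA can give roughly fivefold more ligated product, but don't count on that being typical.

Hold PEG at 7.5% and set isopropanol between the half-recovery points of ligated product and free adapter. For DNA, these are about 48% at 37 nt and 53% at 30 nt, while 20-mers mostly escape even at 54.5%. Exact RNA values remain unsettled, so calibrate first.

To try 48%, mix 50 µl of sample, 129 µl of beads in 20% PEG and 166 µl of isopropanol. Test a product-length RNA and the adapter separately in your ligation buffer at 45%, 48% and 51%, counting any PEG it contributes. Measure recovery by fluorometry. Increase isopropanol for yield or decrease it for purity. Once separation is adequate, use that one setting for all eight libraries.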